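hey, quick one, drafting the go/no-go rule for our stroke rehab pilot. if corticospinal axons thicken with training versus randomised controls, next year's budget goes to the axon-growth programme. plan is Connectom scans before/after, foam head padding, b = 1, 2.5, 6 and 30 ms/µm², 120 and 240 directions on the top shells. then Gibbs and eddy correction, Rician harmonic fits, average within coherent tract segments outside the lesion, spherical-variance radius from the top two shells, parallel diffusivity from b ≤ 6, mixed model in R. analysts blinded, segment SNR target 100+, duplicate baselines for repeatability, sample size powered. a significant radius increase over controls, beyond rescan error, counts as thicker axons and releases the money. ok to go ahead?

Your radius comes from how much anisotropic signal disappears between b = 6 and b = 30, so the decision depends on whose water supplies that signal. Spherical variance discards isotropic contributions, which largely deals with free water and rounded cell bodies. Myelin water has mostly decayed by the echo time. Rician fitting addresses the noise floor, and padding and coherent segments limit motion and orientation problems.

Mobile extracellular water is largely suppressed by b = 6, but what about water confined in glial processes? These are also narrow tubes, and unless they point equally in all directions, they contribute to spherical variance. Attenuation grows with the fourth power of radius, so a few thick processes could raise your estimate. Glia remodel along the tract after stroke, even outside the lesion, and training could alter that. The result could be significant and repeatable with no axon thickening.

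Your existing shells offer a test. If one axonal compartment supplies the signal, spherical-mean and spherical-variance radii must agree, whereas glia would probably affect them unequally.

I would run the scans but change the rule. Compare both radii per segment from b = 6 and 30, treating a systematic gap beyond noise as model failure and reporting only effective MR radii. Agreement would not prove an axonal origin, so release the money only with independent evidence of thicker axons, such as histology in a matched animal model.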